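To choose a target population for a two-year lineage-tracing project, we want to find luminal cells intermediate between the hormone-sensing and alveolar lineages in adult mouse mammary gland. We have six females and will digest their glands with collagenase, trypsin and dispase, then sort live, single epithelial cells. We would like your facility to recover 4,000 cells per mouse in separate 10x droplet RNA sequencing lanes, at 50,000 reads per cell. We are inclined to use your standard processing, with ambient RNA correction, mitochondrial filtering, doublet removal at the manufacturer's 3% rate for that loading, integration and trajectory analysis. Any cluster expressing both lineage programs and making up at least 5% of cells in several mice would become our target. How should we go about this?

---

At 4,000 cells per mouse, a 5% population gives about 200 cells, and 50,000 reads each is ample to recognize both luminal programs, so sensitivity is adequate. Ambient RNA could add abundant alveolar transcripts to hormone-sensing cells, but it spreads thinly across droplets and, after correction, is unlikely to create a distinct cluster strongly expressing both programs. Integration can blur neighboring identities, though it cannot put coexpression into the original counts.

Doublets need more thought. The manufacturer's 3% describes independent cells landing in one droplet by chance. Even with equal numbers of the two lineages, only half of those pairs would be mixed, giving about 1.5%, well below our threshold. But that calculation assumes the cells were separate to begin with. Hormone-sensing and alveolar-lineage cells sit side by side, joined by tight junctions and desmosomes, and some pairs can survive digestion. Singlet gating reduces them, yet a compact pair can pass as one large cell. These pairs add to the chance doublets regardless of loading.

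Suppose attached mixed pairs made up 7% of barcodes. With chance pairs we would have about 8.5%, and software told to remove 3% would leave over 5% even if it chose perfectly. The survivors would express both programs, and trajectory analysis would place them between the lineages. They would also recur across mice, because the anatomy and digestion are the same. Our entire selection rule could therefore be met without any intermediate cell existing. Simply filtering harder would not settle it, since real intermediates also resemble the simulated mixtures used to call doublets.

We should run the six lanes, but treat any mixed cluster as provisional. I cannot predict how many pairs will survive, but I am quite sure that 3% is no ceiling. Before loading, we should inspect a nuclear-stained aliquot of each sort to measure attached pairs. Before committing two years, we should require both programs' transcripts within individual cells in tissue, using in situ hybridization with membrane and nuclear stains.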